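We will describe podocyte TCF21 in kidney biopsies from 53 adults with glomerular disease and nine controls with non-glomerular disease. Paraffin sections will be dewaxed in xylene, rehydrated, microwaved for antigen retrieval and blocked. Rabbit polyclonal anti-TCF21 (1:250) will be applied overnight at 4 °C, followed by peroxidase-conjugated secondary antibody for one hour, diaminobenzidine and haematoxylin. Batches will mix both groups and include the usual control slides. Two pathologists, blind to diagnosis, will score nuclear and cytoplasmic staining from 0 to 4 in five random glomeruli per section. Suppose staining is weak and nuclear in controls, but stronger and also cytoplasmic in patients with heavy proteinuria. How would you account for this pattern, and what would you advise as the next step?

I start from the fact that TCF21 is a transcription factor expressed in podocytes, so weak nuclear staining in controls is what I would expect. Stronger staining with heavy proteinuria could reasonably reflect a response to injury, but I want to consider whether diseased tissue simply attracts more reagent.

Proteinuric podocytes take up plasma proteins, and some glomeruli contain immunoglobulin deposits that a secondary antibody might recognise. To explain the result, this background would have to be strong enough to shift visual scores, and it should then be obvious on patient sections with the primary omitted or replaced by rabbit IgG. It would also tend to follow droplets or capillary walls, and would poorly explain stronger nuclear staining. Endogenous peroxidase would show on the same controls, and the detection system does not involve biotin. Provided the negative controls include proteinuric tissue and are clean, I consider these explanations unlikely.

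Those slides cannot exclude the polyclonal antibody recognising another protein induced by injury. That possibility bears mostly on the cytoplasmic signal, but the appropriate nuclear pattern in controls is reassuring, and nothing described points to such a cross-reaction. Mixed batches also make staining drift an unlikely explanation.

My likeliest reading is that injured podocytes contain more TCF21, with some accumulating in the cytoplasm through increased production or altered nuclear transport. The sections would establish an association with proteinuria, without showing whether the response is protective or harmful. I would proceed as planned, relating nuclear and cytoplasmic scores separately to proteinuria and diagnosis. Next, I would confirm a subset with an antibody against a different epitope, co-stained with a podocyte marker such as synaptopodin, and use RNA in situ hybridisation to test for increased expression. Manipulating TCF21 in cultured podocytes could then address its function.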